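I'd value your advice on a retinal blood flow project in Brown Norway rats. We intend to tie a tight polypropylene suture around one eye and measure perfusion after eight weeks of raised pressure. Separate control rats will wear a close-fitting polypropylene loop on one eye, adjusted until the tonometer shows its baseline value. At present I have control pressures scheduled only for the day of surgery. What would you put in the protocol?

I would slacken the control loops and measure them every week. In Long Evans rats with nylon on both eyes, about half of snugly sutured eyes become persistently hypertensive within three to five weeks despite normal pressure at surgery. Your strain, material and one-sided design lie outside what is established, so assume your controls need watching too.

Habituate the rats to rebound tonometry on alternate days for a week and take baselines. Leave visible gaps under each control loop, which in the nylon model reduces failures without ending them. Read pressure at two minutes, then weekly, awake, between 10 am and noon. Average two readings within 2 mmHg, or else use the median of three.

Follow several unsutured rats beside your first several controls for at least five weeks. Adequately loose loops should track the unsutured pressures. If they run higher, tie more loosely and retest.

Continue the readings through week eight, and admit a control eye to the perfusion analysis only if at least 80% are below 20 mmHg.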